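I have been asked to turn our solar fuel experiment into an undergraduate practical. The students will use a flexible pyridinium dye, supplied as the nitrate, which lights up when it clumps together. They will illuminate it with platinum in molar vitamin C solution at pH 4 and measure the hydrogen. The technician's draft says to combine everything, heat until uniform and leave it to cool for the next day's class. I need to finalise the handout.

I notice that nothing in the draft reliably makes the dye clump. I cannot count on the vitamin C, however concentrated, because ascorbate can hold cationic dyes in solution, where they are dim and unreactive. Nitrate is a poor assembling anion too. Iodide, with its diffuse charge, pairs with the headgroups and still lets platinum produce hydrogen.

So I will first titrate sodium iodide into the class mixture, locate the plateau in fluorescence quantum yield and check for particles by microscopy. My provisional instructions are 0.1 mM dye, about 8 µM platinum as 3 nm particles, and finally 25 µL of 1 M iodide per final millilitre. Nitrogen purging and stirring under white light at 100 mW/cm² follow.

The overnight cooling goes. Students will add salt on the day, because annealing can leave only about a tenth of the activity. Each pair will also run a water-for-salt control and test both fractions of a filtered reaction.

The supporting evidence covers just one dye family, so I will rehearse everything with ours.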